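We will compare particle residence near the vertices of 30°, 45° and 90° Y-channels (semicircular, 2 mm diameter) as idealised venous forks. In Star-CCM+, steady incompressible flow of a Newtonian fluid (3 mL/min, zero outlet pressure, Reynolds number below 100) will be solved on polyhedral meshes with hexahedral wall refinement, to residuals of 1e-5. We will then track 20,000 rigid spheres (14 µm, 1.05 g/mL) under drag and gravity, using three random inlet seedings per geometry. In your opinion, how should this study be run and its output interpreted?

Assuming a water-like fluid, the mean inlet speed is roughly 30 mm/s, while the spheres settle at about 5 µm/s and have a Stokes number below 0.001. They will therefore follow the laminar streamlines closely, and long residence will come mainly from the few that approach the stagnation region at each vertex.

Could random seeding decide the ranking? If even 1% of particles enter that region, each run samples about 200, and the three seedings will show directly whether sampling scatter rivals the differences between angles. The very longest times are sensitive to wall contact and local resolution, so medians and upper percentiles are better summaries than maxima.

Run the study as planned, with the same vertex region definition, inlet seeding rule and wall interaction in each geometry, and confirm the values on one finer mesh. Report the fraction entering the region and its residence time distribution. Differences exceeding the seeding and mesh variation can be read as effects of branch angle on particle residence in these idealised, steady forks.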